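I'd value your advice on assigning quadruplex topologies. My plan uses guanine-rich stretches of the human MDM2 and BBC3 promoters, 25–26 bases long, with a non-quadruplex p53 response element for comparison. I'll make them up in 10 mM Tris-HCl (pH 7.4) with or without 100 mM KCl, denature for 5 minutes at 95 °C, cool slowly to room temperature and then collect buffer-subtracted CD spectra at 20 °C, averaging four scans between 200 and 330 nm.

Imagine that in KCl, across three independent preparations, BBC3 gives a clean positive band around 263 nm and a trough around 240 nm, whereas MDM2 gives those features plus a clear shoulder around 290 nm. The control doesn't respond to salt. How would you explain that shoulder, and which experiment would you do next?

Quadruplex CD responds to guanine stacking geometry, averaged over all strands. Same-polarity stacking gives the 263 nm peak and 240 nm trough typical of parallel folds, while opposite-polarity stacking contributes near 290 nm.

Could unfolded or hairpin DNA supply the shoulder? These usually peak nearer 275–280 nm, and a substantial fraction would tend to broaden the main band. Without an additional quadruplex contribution, the 290 nm signal should be similar or stronger without KCl, which the planned spectra will reveal. The unresponsive control also argues against a general salt artefact.

The real ambiguity is that one hybrid fold and a mixture of folds can give nearly identical spectra. Reproducibility cannot separate them, because identical annealing can reproduce the same mixture.

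BBC3 is therefore best read as predominantly parallel, and MDM2 as containing some antiparallel-type stacking, probably from a hybrid or antiparallel population alongside a parallel majority. The next experiment should be one-dimensional imino proton NMR in KCl, checking that the CD shape persists at the NMR concentration. About twelve comparable resonances at 10.5–12 ppm would support a single three-tetrad hybrid, whereas additional sets with unequal intensities would indicate coexisting folds.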